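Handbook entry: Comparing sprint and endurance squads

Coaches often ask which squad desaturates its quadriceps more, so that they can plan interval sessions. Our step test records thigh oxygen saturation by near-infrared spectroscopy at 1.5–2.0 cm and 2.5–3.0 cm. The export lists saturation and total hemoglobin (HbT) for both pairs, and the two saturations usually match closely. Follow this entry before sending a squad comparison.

1. Measure everyone's probe-site fat, however lean they are. Slope-based readings cancel skin pigment, but millimetres of fat can blunt both pairs while they still match.
2. Fit fall = a + b × thickness per pair, using falls from light exercise to exhaustion. Negative b supports dilution unless sex or fitness explains it. Report its confidence interval, since small squads may settle nothing.
3. Compute 100 × (HbT_long − HbT_short)/HbT_short. Positive values suggest fat overlying hemoglobin-rich muscle.
4. If falls depend on thickness, include it when comparing squads, because leanness can masquerade as greater desaturation.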